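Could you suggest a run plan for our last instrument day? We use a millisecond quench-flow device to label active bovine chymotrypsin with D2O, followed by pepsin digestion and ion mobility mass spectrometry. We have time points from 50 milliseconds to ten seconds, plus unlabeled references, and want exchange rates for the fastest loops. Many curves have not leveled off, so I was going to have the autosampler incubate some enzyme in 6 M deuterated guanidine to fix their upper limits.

Inactivate the folded chymotrypsin with an active-site inhibitor before the autosampler adds guanidine, and confirm this with a substrate assay. Denaturant alone may leave enough activity for self-digestion, erasing the upper limits for peptides containing aromatic residues, leucine or methionine. Fast labeling offers no protection during this separate incubation.

Load a solvent-only enzyme vial beside it. A covalent reagent such as TPCK can make the catalytic histidine peptide disappear from its normal mass, and this vial provides that endpoint if the peptide remains intact.

Program both for three hours at 25 °C in 6 M deuterated guanidine plus reductant, matching your mixer's deuterium fraction. Use the same quench and downstream handling as the time points. Before fitting rates, divide each mass increase by the corresponding control increase, choosing the inhibited vial for cleavage-prone peptides.

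The effect is thinly documented, so compare both vials with your references. Inhibitor-dependent recovery of peptides bearing target residues points to self-digestion, and shared peptides should have equal centroids. Where neither vial works, present uncorrected uptake.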